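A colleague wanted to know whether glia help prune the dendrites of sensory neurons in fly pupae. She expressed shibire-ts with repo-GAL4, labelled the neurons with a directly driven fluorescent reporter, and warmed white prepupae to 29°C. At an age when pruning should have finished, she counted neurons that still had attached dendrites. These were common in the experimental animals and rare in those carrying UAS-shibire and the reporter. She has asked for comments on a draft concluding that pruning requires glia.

The draft needs animals that carry the driver without shibire. At the pupal neuromuscular junction, repo-GAL4 alone can block dismantling at half or more of junctions by 7 h at 29°C, although UAS-only animals appear almost normal. GAL4 itself, its insertion site or linked variants could be responsible. The evidence is narrow and may not extend to dendrites, but a similar background would explain most of her phenotype. She can find out as follows.

1. Start three crosses together: driver × UAS-shibire, driver × background strain, and UAS-shibire × background strain. Keep the reporter dose equal. If room is tight, delay other tissues to fit the driver-only cross.
2. Test a second driver for the relevant glia by itself now, so that a replacement is ready.
3. Rear every genotype at 18°C and transfer white prepupae to 29°C together.
4. Score the same neuron and segment at one age, using criteria fixed beforehand. Record failed severing and uncleared debris separately, since their baselines may differ.
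5. Calculate excess arrest as the experimental proportion minus the higher control proportion. Obtain a confidence interval by resampling whole pupae, because neurons in one animal are not independent.
6. If the driver baseline is high, backcross the stock or replace it. When two-thirds of neurons already fail to prune, only a third remain to reveal an effect, however many pupae she images.
7. Seek the same result with an independent driver whose baseline is low, and check developmental landmarks to exclude a general delay.

If driver-only animals prune normally, her original comparison stands. If they resemble the experimental animals, she has not shown a shibire effect. A reproducible excess would support a glial contribution, though it would neither measure the share of pruning that glia perform nor demonstrate engulfment.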